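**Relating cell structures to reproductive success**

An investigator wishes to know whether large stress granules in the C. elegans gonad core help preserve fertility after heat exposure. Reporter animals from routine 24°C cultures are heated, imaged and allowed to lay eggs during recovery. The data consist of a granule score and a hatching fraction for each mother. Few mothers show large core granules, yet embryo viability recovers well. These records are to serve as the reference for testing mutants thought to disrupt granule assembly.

A test of what granules contribute needs a reference group that makes them. This one largely does not, because development at 24°C all but prevents large core granules from forming under heat. Comparing it with an assembly mutant would compare two groups that both lack the structure. The deficiency is easily overlooked, as oocytes still form granules and heat-shock reporters still switch on.

The reference must therefore be collected again. Set aside the convention of keeping germline reporters warm, and maintain every genotype at 20°C from hatching, using an endogenous tag if silencing interferes. At 18–20 hours past mid-L4, expose the animals to 31°C for three hours and image promptly. Proceed to hatching comparisons once roughly nine-tenths of heated reference animals show large core granules.

Viability must still be measured directly. Warm-reared mothers can recover it about as well as cool-reared ones, so an empty core does not imply lost protection. Nor does their recovery prove granules useless, since they may have acclimated. That explanation is unproven and the evidence is sparse, which makes a reference group at each rearing temperature a useful check.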